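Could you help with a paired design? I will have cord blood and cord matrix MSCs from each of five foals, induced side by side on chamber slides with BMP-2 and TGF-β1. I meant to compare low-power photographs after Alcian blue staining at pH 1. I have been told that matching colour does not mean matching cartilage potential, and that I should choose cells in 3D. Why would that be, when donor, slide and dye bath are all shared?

Pairing controls for donor and handling, but the mismatch lies between the tissue sources. Equine cord blood and cord matrix monolayers look comparably blue, yet only cord blood cells make abundant cartilage matrix in 3D. The stain is extracellular in cord blood cultures and intracellular in cord matrix cultures, a pattern known from one supplier's cells at passages 4 to 6.

The dye detects sulfated glycosaminoglycans, which cells make internally and which are not exclusive to cartilage. Your photographs may therefore flatter a poor line by merging stained cells with deposited matrix. Alternatively, the internal blue may be a cord matrix characteristic with no bearing on capacity. Which is right is unsettled, and this plan works under both.

1. Code the induced and uninduced chambers, examine them at 20× with phase contrast, and write down where the blue sits.
2. From each preparation, load 500,000 cells in 20 µl onto each 5 × 2 mm type I/III collagen sponge. Allow 1 hour at 37 °C for attachment.
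3. Induce for 28 days at 21% oxygen in incomplete chondrogenic medium containing 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Keep matching sponges without the growth factors.
4. Assess cartilage formation by safranin O, type II collagen protein, and Col2a1, Acan and Sox9 mRNA.
5. Add type I collagen to reveal fibrous matrix and alizarin red to reveal mineralization.
6. Compare the two sources within each foal on these sponge results, which preserves the benefit of your pairing.

Expect plentiful matrix from cord blood and little from cord matrix, even where the photographs match. Keep the preparations whose sponges are richest in safranin O staining and type II collagen.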